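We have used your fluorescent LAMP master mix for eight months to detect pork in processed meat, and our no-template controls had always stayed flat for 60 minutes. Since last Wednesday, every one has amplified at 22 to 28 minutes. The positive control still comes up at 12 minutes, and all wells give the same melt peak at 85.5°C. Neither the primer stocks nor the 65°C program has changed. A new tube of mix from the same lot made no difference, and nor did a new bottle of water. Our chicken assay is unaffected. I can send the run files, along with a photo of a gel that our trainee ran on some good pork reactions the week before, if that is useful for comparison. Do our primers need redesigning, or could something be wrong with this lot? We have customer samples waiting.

This looks like carryover of pork amplicon, and your primers should not need redesigning. The blanks melt with the true product, and eight clean months argue against a design fault. A bad lot is also unlikely, particularly if your chicken assay uses it. The likeliest source is the gel, since opening finished LAMP tubes can spread product onto pipettes, benches and coats, and from there into primer stocks. Pork DNA from samples or the positive control is the other possibility, and the same cleanup applies.

To get running again:

1. Hold pork positives obtained since the gel was run, and repeat any run with positive blanks.
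2. Set up in a room that has never held amplified product, with clean pipettes, racks and coats, filter tips, and unopened mix and water.
3. Reorder the same primers today. Meanwhile, use unopened aliquots if you have them.
4. Run eight blanks with fresh primers and eight with the old ones, handling the old ones last. If only the old primers amplify, discard them. If both stay flat, your usual bench or equipment is the source. If both amplify, try another location and another lot of mix, and send us the run files and lot number.
5. Clean the original area with freshly diluted bleach (about 0.5% hypochlorite), leave it for ten minutes, then rinse with water. Ethanol alone will not destroy DNA. Discard opened reagents and consumables.
6. Resume testing in the clean area once two runs of blanks stay flat for 60 minutes with a normal positive control. Extract waiting samples again from retained meat, including an extraction blank.

Please don't shorten the cutoff to exclude the blanks, because traces of pork can appear in that same window. Urgent samples are best sent out for PCR.

From now on, keep finished tubes closed and confirm products by melt curve. Adding dUTP and thermolabile UDG helps prevent a recurrence, although it won't remove existing amplicon made without dUTP.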